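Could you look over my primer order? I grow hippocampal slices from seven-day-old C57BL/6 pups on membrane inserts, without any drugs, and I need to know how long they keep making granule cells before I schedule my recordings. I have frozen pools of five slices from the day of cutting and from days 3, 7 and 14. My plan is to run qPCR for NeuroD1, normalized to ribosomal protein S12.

Order DCX primers instead, plus Hes5 if you have enough RNA. Although NeuroD1 is stage-specific in the animal, its bulk mRNA can sit near the starting level through two weeks of culture while granule cell production falls about 90%. You could end up recording from slices that have almost stopped making neurons.

Normalize to S12 and compare each pool with your freshly cut samples. Expect both transcripts to roughly halve by day 3 and later reach 20–30%. These figures rest on limited evidence and understate the loss, so check your recording window with BrdU/Prox1 counts in sister slices.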